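Rabies tracing is meant to map the inputs to a few chosen neurons. I read that the tracer's entry receptor, supposedly switched off elsewhere, leaks in nearby cells. Amounts apparently too small to detect still admit tracer, creating false inputs.

Similarly, mutating the cleavage site of the protein GDF15 should prevent its maturation, yet one cell line still releases mature-sized product, possibly by cutting elsewhere. The mechanisms differ, but both supposed zeros leave enough activity to mislead.

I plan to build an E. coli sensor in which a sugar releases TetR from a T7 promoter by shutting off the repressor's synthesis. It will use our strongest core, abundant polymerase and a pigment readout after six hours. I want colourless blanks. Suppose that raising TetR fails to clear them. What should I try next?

I too am counting on a block to deliver zero. A small surviving fraction matters whenever supply is large or detection sensitive. TetR is my block, polymerase my supply, and accumulating pigment my sensitive detector, so I could waste weeks adding repressor.

Unlike the tracers, I need to shrink the background, since subtraction won't make blanks colourless. Repressed T7 promoters have an empirical leak, δx, that extra repressor cannot remove. Drive, x, is polymerase level divided by the core's activation constant, while δ belongs to the repressor and operator arrangement.

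I'll measure background without polymerase, titrate TetR to a plateau while confirming that its level still rises, and calculate δ = (floor − background)/x. Adding δx to a competitive-binding model with a fitted activation exponent will let me choose a weaker core or less polymerase that keeps enough signal. Tenfold less drive should give roughly tenfold less leak.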